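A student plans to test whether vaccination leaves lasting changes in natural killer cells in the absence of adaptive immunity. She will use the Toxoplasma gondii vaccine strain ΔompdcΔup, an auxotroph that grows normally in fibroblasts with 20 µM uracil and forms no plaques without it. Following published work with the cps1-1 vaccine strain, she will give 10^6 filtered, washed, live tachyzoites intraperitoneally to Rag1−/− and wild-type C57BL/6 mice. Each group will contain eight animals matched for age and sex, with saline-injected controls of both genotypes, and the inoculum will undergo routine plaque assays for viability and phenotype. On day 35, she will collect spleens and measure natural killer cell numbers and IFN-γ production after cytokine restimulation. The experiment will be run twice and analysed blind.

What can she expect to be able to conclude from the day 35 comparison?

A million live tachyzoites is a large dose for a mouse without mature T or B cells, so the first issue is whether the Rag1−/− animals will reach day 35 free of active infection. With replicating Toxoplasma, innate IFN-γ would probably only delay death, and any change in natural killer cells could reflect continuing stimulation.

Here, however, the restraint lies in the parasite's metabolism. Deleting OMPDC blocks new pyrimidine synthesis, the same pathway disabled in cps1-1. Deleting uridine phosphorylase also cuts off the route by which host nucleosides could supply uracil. But does that restraint hold at the uracil concentrations inside a mouse? Tissues are not uracil free, and normal growth at 20 µM says nothing about where growth begins. A much smaller amount might support a division every few days. Such a stock would pass her plaque assays, since it would still be a true auxotroph. Sharing a blocked pathway with cps1-1 does not mean sharing its rescue threshold, so she cannot borrow that strain's safety record.

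With a million parasites at the start and no T cells to clear them, even slow multiplication could be fatal within five weeks. She therefore risks having no vaccinated Rag1−/− group on day 35, or only survivors whose natural killer cells are responding to continuing infection. Blinding and repetition would fix neither outcome.

She should hold the main experiment and pilot this exact dose in a few Rag1−/− and wild-type mice, following parasite burden and survival through day 35 with humane endpoints. If parasites expand or the mice sicken, she needs a more stringent auxotroph such as cps1-1.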